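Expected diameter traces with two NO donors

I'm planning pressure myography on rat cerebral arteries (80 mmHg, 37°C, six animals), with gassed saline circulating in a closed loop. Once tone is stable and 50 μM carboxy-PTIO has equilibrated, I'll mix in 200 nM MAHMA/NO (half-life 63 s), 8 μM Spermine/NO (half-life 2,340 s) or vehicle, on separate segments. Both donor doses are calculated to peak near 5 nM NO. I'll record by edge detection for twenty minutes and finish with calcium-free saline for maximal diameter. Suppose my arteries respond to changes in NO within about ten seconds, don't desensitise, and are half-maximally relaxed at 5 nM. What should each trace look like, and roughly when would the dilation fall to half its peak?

Let's start with supply. Assuming two NO per donor, MAHMA/NO initially releases 400 nM × 0.011/s, or about 4.4 nM/s, and Spermine/NO releases 16 μM × 0.0003/s, or about 4.7 nM/s. A 5 nM peak implies removal at roughly 1/s, which is reasonable for this much carboxy-PTIO. NO therefore follows its release rate within seconds, and loss to gassing or oxygen is much slower.

Could we exhaust the scavenger in a closed loop? MAHMA/NO supplies only 0.4 μM NO altogether. Spermine/NO is 30% spent at twenty minutes, giving about 5 μM NO and consuming roughly 5–10 μM of our 50 μM. That slightly flattens its decline, but cannot produce runaway accumulation.

Next we convert concentration to diameter, assuming a simple hyperbolic response. At 5 nM we have 50% relaxation, and halving that requires 1.7 nM, a threefold fall. This takes about 1.6 donor half-lives, or 100 seconds and 62 minutes respectively. The arterial lag trims and delays the fast donor's peak, moving its halfway point somewhat later.

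With prompt mixing, we expect MAHMA/NO to give a transient peaking at roughly 40–45% of the calcium-free dilation range near 30 seconds, falling to half its peak about two minutes after addition, and nearing baseline by six to eight minutes. Spermine/NO should reach about 50% within a minute and still be around 40–45% at twenty minutes. Its half-peak time would be an hour or more, beyond our recording. Vehicle should stay flat.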